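In lick-suppression tests for tinnitus, water-restricted rats learn to lick during sound and stop during silence. It is tempting to drop the shock after noise exposure, for fear of training the signal away. Yet in many rats, tinnitus-like licking survives seven weeks of daily testing with mild, capped, intermittent shock, while shams stay within their baseline cutoff. In shock-free sessions a week or more apart, even shams exceed that cutoff, so using it gives false positives, though this rests on few animals.

Continued shock may be what keeps shams suppressed, but daily practice could also explain it. Whether exposed rats really hear tinnitus is unconfirmed, and those that turn negative may have recovered or relearned.

This procedure works for daily testing:

1. Randomly mix 200 sound trials across five frequency bands with 50 silent trials, each lasting 8 seconds. Reward every third lick during sound only.
2. Use the lowest 1-second shock that breaks each rat's spout contact, typically 0.25–0.75 mA, sparing the first 2 seconds of silence.
3. In final training, shock at most half of silent licks, up to ten per session. Keep this schedule and current after exposure, including for shams.
4. Score silent licks by preceding band. Exclude lick-free runs that begin with a sound trial, because inactivity mimics suppression.
5. Confirm that rats average at most one lick per silent trial in every band over four baseline sessions, and use that cutoff.
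6. Nearly all exposed rats start positive, so classify them once behavior stabilizes; weeks five to seven work. Call a rat positive if any band consistently exceeds the cutoff. Expect about half after two 2-hour exposures a week apart (8–16 kHz, 105 then 110 dB SPL).

Check that sound-trial licking is unchanged and that hearing thresholds, which rise initially, have recovered in positive and negative rats alike. To confirm that negative rats can still respond, give salicylate (350 mg/kg intraperitoneally), with a saline control. Only salicylate pushes them past the cutoff at three hours. This doesn't exclude weaker tinnitus masked by relearning.

Shock-free testing is workable for a few spaced sessions, because exposed rats as a group still lick more than shams.

These patterns hold in adult male rats exposed awake in both ears. They aren't established for daily testing without shock, spaced testing with shock, or one-sided exposure.

For weeks of daily testing, keep the capped shock. Whatever your design, run trained shams on the same shock schedule and timetable. If they stay within the baseline cutoff, use it. Otherwise, judge exposed rats against the range of time-matched shams.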